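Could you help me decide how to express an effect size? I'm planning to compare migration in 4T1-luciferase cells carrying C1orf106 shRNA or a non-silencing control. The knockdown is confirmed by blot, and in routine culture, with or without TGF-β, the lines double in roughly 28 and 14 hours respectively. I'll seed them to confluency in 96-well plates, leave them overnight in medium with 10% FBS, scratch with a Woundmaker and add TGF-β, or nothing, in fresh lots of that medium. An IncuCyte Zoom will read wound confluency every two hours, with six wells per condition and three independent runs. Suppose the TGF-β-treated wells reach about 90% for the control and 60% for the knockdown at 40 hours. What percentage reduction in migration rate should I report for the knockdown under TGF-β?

Wound confluency measures how much of the scratch is covered by cells, whether they crawled there or were added by division. It represents migration only when division is negligible or contributes equally in both lines.

Your cells will be in fresh 10% FBS for 40 hours. At their routine rates, that allows nearly three doublings for the control and about one and a half for the knockdown, or roughly sevenfold versus 2.7-fold expansion. Crowding will reduce both figures, but cells near the wound have room to divide, and 4T1 cells are poorly contact-inhibited. The growth difference persists in TGF-β and favours the control, so it could explain much or even all of your gap.

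You therefore can't report a reduction in migration rate from these data. Assuming both wounds start empty, (90 − 60)/90 gives 33% lower wound confluency at 40 hours, reflecting growth and movement together. Dividing by the doubling rates won't separate them, and the untreated wells have the same problem.

To measure migration, pretreat both lines with mitomycin C, choosing a dose that stops division without killing cells, and confirm this by counting parallel wells. Then fit closure over an early linear window, perhaps the first 12 to 16 hours. Calculate 100 × (1 − knockdown slope/control slope) for each run, with and without TGF-β, and report the mean and confidence interval across the three runs.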